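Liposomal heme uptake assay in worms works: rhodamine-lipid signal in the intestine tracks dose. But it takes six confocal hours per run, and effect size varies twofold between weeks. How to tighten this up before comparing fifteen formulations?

I'd move to a plate reader or low-magnification widefield imaging, and normalize to a reference formulation on every plate.

- Standardize the worms, your likeliest source of drift. Use synchronized L4s with fixed temperature, food, background heme and exposure time.
- Match liposome age, and check size, heme loading and fluorescence per batch.
- Chase without label for 30 to 60 minutes to clear the lumen, then immobilize with levamisole. Start with 50 worms per well for automated imaging, or a few hundred for a reader, correcting for number and autofluorescence.
- Run all fifteen in randomized triplicate wells on three days, at a subsaturating dose.

Validate against one confocal dose series first. Rhodamine tracks lipid, so confirm heme delivery for your best three by repression of the hrg-1 GFP reporter.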